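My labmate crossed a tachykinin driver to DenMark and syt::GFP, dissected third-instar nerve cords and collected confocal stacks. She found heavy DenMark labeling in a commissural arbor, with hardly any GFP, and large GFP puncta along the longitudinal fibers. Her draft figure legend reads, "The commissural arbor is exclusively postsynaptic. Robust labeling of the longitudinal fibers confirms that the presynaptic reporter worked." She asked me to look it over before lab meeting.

The images support input at the commissure, but "exclusively" goes beyond them, and the control is the reason. Those large puncta show that syt::GFP is expressed. In peptidergic neurons, however, it can mainly report dense-core vesicles, so the fibers may be bright simply because they hold tachykinin. Small synapses supplied by clear vesicles could remain invisible in the same preparation.

For the meeting, she should write, "The commissural arbor carries a dendritic marker, and its synaptic output is unresolved."

Next she should repeat the cross with nsyb::GFP and stain both genotypes for tachykinin, using membrane-labeled single-cell clones to separate overlapping processes. If syt::GFP mirrors the peptide while nsyb::GFP also marks the peptide-free commissure, that arbor is probably mixed. If neither reporter appears, her input interpretation becomes reasonable.

Evidence for this difference between reporters is limited to one class of neuron, so a mixed assignment needs serial immunogold electron microscopy. Finding clear vesicles clustered opposite a postsynaptic thickening would establish output, although a handful of profiles would not tell her its share.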